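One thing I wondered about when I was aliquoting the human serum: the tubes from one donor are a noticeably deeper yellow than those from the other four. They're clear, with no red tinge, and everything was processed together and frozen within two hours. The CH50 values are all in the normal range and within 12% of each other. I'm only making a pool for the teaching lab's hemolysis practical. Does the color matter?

No, the color doesn't matter here, and I'd pool all five. Normal serum ranges from pale straw to deep gold, mostly because people differ in bilirubin and dietary carotenoids. Fasting before the draw can deepen it too. Your tubes are clear, have no red tinge and were processed promptly, and the closely matched CH50 values show that the complement is working, which is all the practical needs.

The pigment is also unlikely to affect the readout, since it will be diluted in the pool and again in the assay. If the students read released hemoglobin at about 540 nm, it contributes almost nothing. It absorbs more at 405 to 415 nm, but the usual blank of diluted serum without red cells takes care of that.

To make the pool, thaw the tubes quickly, moving them to ice as soon as they melt, and gently mix equal volumes. Freeze single-use aliquots at −80°C, sized for one bench or session, because repeated thawing and time spent warm are what cost you activity.

Before the class, run one aliquot with the red cells the students will use, and choose a dilution series that puts 50% lysis near the middle. Buffer-only and water-lysis tubes will give them their 0% and 100% values, and serum heated at 56°C for 30 minutes makes a good demonstration that the lysis depends on complement.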